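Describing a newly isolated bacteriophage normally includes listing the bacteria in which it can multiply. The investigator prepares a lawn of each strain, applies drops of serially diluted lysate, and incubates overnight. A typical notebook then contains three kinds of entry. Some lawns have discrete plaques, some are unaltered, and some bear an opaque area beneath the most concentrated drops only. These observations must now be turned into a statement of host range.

Common practice is to accept strains with plaques and reject all others, but this can understate the range. Plaque formation demands repeated rounds of infection through agar while the lawn is still young, and some productive infections never achieve it. An opaque area alone is thus an unresolved result. It may conceal replication, or it may arise from abortive infection, lysis from without, a depolymerase or a bacteriocin. Neither matching replicates nor good plaques on a control strain distinguish these causes.

Settle each phage and strain pair by measuring titre change in liquid culture.

1. Classify the plates as plaques, zone only, or no effect. Reserve efficiency of plating for countable plaques.
2. Inoculate an exponential-phase culture of each zone-only strain at approximately 0.1 phage per cell, so that progeny will stand out above the input. Determine the starting titre.
3. Set up three controls: phage in medium, phage with its propagation strain, and the test strain without added phage.
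4. Incubate for 24 hours with shaking at an appropriate growth temperature.
5. Remove the bacteria and assay the liquid on lawns of the propagation strain.
6. Obtain log10(final titre / starting titre) from at least two independent experiments performed in duplicate. A positive result is a reproducible gain greater than both titration error and any change in medium alone. Doubtful results need repeating.
7. Include positive pairs in the host range as "amplified in broth without forming plaques". Describe the remainder as "no amplification detected under these conditions".

Expect most zone-only strains to show no gain. A minority, perhaps one in five, may amplify a phage, sometimes more than a thousandfold. That proportion rests on limited evidence from Klebsiella, and only testing will establish it for another collection. The yield from strains showing no zone is unknown, while strains with plaques need no follow-up. If broth testing is impossible, report the zones and state that host status is undetermined.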